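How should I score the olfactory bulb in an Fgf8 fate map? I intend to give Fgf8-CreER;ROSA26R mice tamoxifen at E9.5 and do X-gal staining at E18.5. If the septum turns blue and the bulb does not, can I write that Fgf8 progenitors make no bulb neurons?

A forebrain region can lack X-gal signal yet contain the lineage's neurons. Check Cre timing and efficiency first, since ROSA26R labels most adult neurons with suitable drivers. In this lineage, E9.5 tamoxifen labels the bulb less than E8.5 does, so add the earlier pulse. Limited evidence suggests the reporter also misses neurons, though labs' results differ. Test that with a separate, matched cross to a Tau reporter, which shows neurons but not progenitors. If either labels the bulb across litters, score a contribution. Otherwise write "none detected," specifying driver, timing and reporters.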